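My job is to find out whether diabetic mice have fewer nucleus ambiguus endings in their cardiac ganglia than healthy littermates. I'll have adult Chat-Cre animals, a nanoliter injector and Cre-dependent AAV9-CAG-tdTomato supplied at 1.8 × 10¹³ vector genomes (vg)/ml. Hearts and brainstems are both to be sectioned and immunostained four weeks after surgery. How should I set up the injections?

Stray label in the dorsal motor nucleus of the vagus is the standard worry, but I'll have every brainstem and can exclude those cases. I'm less comfortable with my urge to use plenty of tracer so that no fiber is missed. That would mean choosing the dose by what I want to see, then leaving it for weeks in tissue that keeps the animal alive. If a treatment does its damage late, the postoperative checks all pass, and the final sample contains only the subjects that could withstand it.

Were my sickest diabetic mice the first to drop out, I'd be measuring the mildest disease and could underestimate the nerve loss. I might even blame their decline on diabetes.

There is a specific report to respect here: AAV in the ventrolateral medulla can turn suddenly toxic at two to three weeks, ahead of my endpoint. The mechanism is unknown and there's no established threshold, but a low dose is reported to avoid it and still label cardiac ganglia.

So I'll add 1 µl of stock to 9 µl of cold sterile PBS, making 1.8 × 10¹² vg/ml. I'll put 50 nl into each of three right-sided sites, 300 µm apart, waiting five minutes before each withdrawal. That totals 2.7 × 10⁸ vg. A few mice from each group will go the full four weeks first, with humane endpoints written down and weight, breathing and activity logged daily. If fibers are faint I'll improve the staining, and if animals decline late I'll lower the dose.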